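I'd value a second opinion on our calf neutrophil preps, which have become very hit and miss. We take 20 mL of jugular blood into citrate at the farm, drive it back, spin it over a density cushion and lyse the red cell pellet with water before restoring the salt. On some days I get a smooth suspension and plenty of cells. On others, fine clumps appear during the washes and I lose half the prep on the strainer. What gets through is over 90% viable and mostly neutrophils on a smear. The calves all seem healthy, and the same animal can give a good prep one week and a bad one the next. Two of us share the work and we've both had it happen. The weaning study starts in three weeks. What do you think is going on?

My best bet is that the water lysis sometimes goes too far, and DNA from damaged neutrophils ties the rest together during the washes. Small differences in timing or mixing are enough, and your viability looks good because the casualties stay on the strainer. Loosen the pellet completely, have the salt already measured, and time about 30 seconds in water. Two short rounds are safer than one long one.

Next is slight clotting or platelet activation, from a slow draw, late mixing or calcium returning as the citrate washes out. Keep the blood to citrate ratio exact, invert immediately, and remove the plasma and interface thoroughly. Wash in calcium- and magnesium-free PBS with 2 mM EDTA and 0.5% low-endotoxin BSA, spinning at about 250 g. Wash out the EDTA and restore calcium just before the assay.

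The third possibility is activation by variable transport or endotoxin. Carry the blood in an insulated box at about 20°C, start within two hours, and use fresh, endotoxin-free water.

To tell these apart, split the next clumpy prep before straining. Put both halves in EDTA-free buffer with calcium and magnesium, and give one 100 µg/mL DNase I for 15 minutes. If only that half clears, DNA is the glue. Smear the clumps too: broken nuclei suggest lysis damage, platelets and strands suggest clotting, and intact neutrophils stuck together suggest activation.

This week, split blood from three or four calves between your current method and the revised one, on at least two days. If clumps persist, switch to buffered ammonium chloride lysis. DNase can also rescue a prep, provided you aren't measuring NETs. Settle on one method before the study and record recovery against a whole-blood count, because weaning itself raises neutrophil numbers and could disguise losses.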